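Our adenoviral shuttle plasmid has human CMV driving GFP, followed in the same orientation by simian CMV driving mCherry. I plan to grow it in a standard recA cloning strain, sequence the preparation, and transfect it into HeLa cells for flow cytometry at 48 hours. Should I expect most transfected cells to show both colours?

Related sequences on both sides of a gene can recombine and remove it, probably through short shared stretches. In a growing adenoviral vector, these two promoters can nearly erase the intervening gene in three passages, despite only about 61% identity, which is the reason for pairing CMV with unrelated EF1α there.

That loss builds up during virus growth, however, and your experiment has none. Even duplicate CMV promoters can be propagated stably as plasmids in bacteria, and the DNA you sequence is the DNA your cells will receive. Expect most transfected cells to show both colours, though not necessarily equally brightly, and go ahead with the plasmid as it is.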